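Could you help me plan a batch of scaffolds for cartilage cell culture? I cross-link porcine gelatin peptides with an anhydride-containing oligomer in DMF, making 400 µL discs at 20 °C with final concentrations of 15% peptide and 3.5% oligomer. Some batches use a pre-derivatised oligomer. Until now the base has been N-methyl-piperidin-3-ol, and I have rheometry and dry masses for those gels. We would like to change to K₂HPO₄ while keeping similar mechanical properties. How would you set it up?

The most important change is to mix peptide and phosphate until clear before any oligomer goes in. Concentrated K₂HPO₄ gives a white precipitate in peptide solution, probably through local salting out. It redissolves, but if you combine all three stocks as you can with the organic base, cross-linking starts in a patchy mixture and leaves a weaker scaffold.

1. Prepare 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and, in DMF, 7% oligomer.
2. Pipette 40 µL of phosphate into 160 µL of peptide. Expect it to turn white. Use the whole dose, because the base keeps the amines unprotonated.
3. Mix thoroughly for a minimum of 30 s, inspect the tube against the light, and continue until it is entirely clear. You now have 30% peptide in 174 mM phosphate.
4. Add 200 µL of oligomer and start your timer. This brings you to 15% peptide, 87 mM phosphate and 3.5% oligomer.
5. Vortex for 5 s and transfer to the mould straight away.
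6. Allow about three times your usual gelation time. Establish the actual pouring window and curing time with a rheometer time sweep or a spare disc.
7. Wash the cured discs and measure swollen storage modulus, water content and salt-corrected dry mass alongside organic-base controls. They should be broadly similar, although the pre-derivatised batches may have lower dry mass.

If a batch is soft, first ask whether it really cleared at step 3. Do not move the phosphate to the end. That order is untested, but it would require the precipitate to dissolve while the gel was already forming. Avoid K₃PO₄ too, as it tends to give weaker gels even when premixed.

The evidence behind this procedure is limited and may not cover your gelatin, so run steps 2 and 3 on a spare aliquot to confirm that it clears.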